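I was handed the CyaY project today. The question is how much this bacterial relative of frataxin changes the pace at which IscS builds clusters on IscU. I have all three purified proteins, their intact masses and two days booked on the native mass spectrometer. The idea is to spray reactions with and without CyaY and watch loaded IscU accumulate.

My enzyme has to work in whatever I spray. I would normally grab ammonium acetate, but it inhibits assembly, and an already sluggish control could hide CyaY's effect. I'll make 200 mM ammonium formate, pH 8.0, instead. That still slows things relative to Tris/NaCl, so the spectrophotometer comes first. I'll record anaerobic 456 nm traces in both buffers, with and without CyaY, and divide the initial formate slopes by their Tris counterparts. If CyaY acts similarly in both, and my spectra track the formate traces, I can report its relative effect in formate.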